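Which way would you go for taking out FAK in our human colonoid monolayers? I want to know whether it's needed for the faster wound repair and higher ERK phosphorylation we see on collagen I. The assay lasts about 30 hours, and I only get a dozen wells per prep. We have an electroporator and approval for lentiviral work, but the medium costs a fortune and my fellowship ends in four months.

I'd use inhibitors. They suit a 30 hour assay, while establishing a knockout could consume your four months and your medium.

Spend one prep testing PF-573228 at 1, 3 and 10 µM against DMSO, lysing at 1 and 30 hours. Choose the lowest dose that suppresses FAK pY397 at 30 hours with the monolayer intact, treating effects seen only at 10 µM cautiously. Check phospho-ERK at both times too. This drug can raise it within an hour and keep it high while slowing closure, though in other cells it falls. A rise wouldn't mean inhibition failed, but could mask FAK's contribution to the collagen ERK response.

Then run collagen I and your comparison coating, each with vehicle or drug, in triplicate. Add drug to confluent monolayers an hour before wounding, so initial attachment is unaffected. Image two wells per condition and lyse the third when your ERK difference normally peaks, blotting for phosphorylated and total FAK and ERK. Do three preps, ideally covering two donors. You're looking for the collagen advantage to shrink, since proportional slowing on both coatings suggests a general requirement for migration.

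Confirm with a second inhibitor, such as defactinib at around 1 µM, remembering that it also inhibits PYK2. These drugs test kinase activity, so if the advantage survives, try a FAK degrader such as BI-3663 to remove the scaffold too, checking loss by blot.

If genetic evidence is essential, electroporate Cas9 ribonucleoproteins now and use the pool early, before poorly growing knockouts are outcompeted. I'd skip lentivirus and cloning.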